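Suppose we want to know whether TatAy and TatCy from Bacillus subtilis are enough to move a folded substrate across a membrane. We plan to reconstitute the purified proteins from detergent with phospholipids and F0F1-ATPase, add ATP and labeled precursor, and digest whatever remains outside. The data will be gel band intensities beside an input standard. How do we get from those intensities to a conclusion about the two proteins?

Start with what makes a band. Substrate survives digestion if it entered a sealed vesicle or escaped the protease for some unrelated reason. Signal cleavage is a separate event, so transported molecules may be either precursor or mature in size. For equivalent sample amounts, this gives:

Protected fraction = (protected precursor + protected mature protein) / input.

Transport = protected fraction with Tat − protected fraction without Tat.

Real transport should fall with a twin-lysine signal or a protonophore, and the protected bands should vanish when detergent is present during digestion.

Next consider what makes a zero. Entry requires functional protein, a proton motive force and any necessary membrane cofactor. Losing any one empties the lane, so a zero alone cannot convict the proteins. E. coli TatABC reconstituted from octyl glucoside is essentially inactive until the glycolipid MPIase is added, although that requirement is not established for Bacillus. Energization can be measured directly, which sets the order of work.

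1. Incubate vesicles and precursor with 1 mM ATP, 1 mM MgSO4 and a regenerating system, borrowing 45 minutes at 37°C as a starting condition. Digest with 0.5 mg/mL proteinase K for 20 minutes at 25°C and calculate transport.
2. Check the ATP-driven pH gradient with ACMA and the voltage with oxonol. If energization is poor, fix the ATPase activity or vesicle leakiness and repeat the assay.
3. If energized vesicles still fail, try purified MPIase. Mix them 4:1 with liposomes supplying MPIase and diacylglycerol at 5% each of final phospholipid. Freeze, thaw and sonicate three times, extrude through 0.4 µm pores, and compare with a diacylglycerol-only fusion.

If transport appears without a supplement, conclude that the pair suffices in these membranes. If it appears only with MPIase, include MPIase from then on. If neither works, examine the proteins and substrate folding next.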